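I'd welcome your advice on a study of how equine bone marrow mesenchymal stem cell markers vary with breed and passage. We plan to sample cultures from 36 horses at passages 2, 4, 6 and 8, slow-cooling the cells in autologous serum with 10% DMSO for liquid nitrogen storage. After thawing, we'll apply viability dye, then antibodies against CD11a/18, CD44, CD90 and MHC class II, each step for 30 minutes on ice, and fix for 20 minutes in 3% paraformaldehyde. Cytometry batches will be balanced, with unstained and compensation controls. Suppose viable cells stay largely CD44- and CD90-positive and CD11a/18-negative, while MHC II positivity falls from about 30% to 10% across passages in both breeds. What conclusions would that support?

Let's follow the cells through the handling. DMSO and freezing could kill some subsets or disturb surface proteins. To turn 30% into 10% by selection, though, MHC II-positive cells would need roughly a quarter of the survival of negative cells, specifically at late passage. With identical freezing and dead cells excluded, that is unlikely. Brief exposure to autologous serum and staining on ice also leave little opportunity for new expression or antibody internalisation.

Next we check the dye and fixative. Residual serum consumes amine-reactive dye, and a non-fixable dye would redistribute after paraformaldehyde, so we use the usual wash and a fixable dye. Because the antibodies bind before fixation, epitope masking is not a serious concern, and modest fluorescence loss should affect all passages similarly.

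We can conclude that these cultures retain a CD44-positive, CD90-positive, CD11a/18-negative profile consistent with mesenchymal stromal cells, while MHC II positivity falls by about 20 percentage points between passages 2 and 8, similarly in both breeds. That directly describes viable thawed cells and probably reflects the trend in culture. It does not establish breed equivalence, retained differentiation capacity or lower immunogenicity, since inflammation can induce MHC II again.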